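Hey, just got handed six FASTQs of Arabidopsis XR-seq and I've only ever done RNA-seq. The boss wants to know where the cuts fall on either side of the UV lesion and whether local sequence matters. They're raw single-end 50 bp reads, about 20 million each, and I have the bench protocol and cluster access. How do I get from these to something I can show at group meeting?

You can infer the cuts from read ends, since most inserts are whole excised fragments. First check the protocol for adapters, UMIs and lesion type (CPD or 6-4).

1. Trim adapters once with cutadapt, discarding untrimmed reads. Avoid quality trimming, which moves ends.
2. Align with Bowtie2 end-to-end to TAIR10, keep confidently mapped nuclear reads, and deduplicate using both ends.
3. Plot lengths, expecting a peak around 23 to 27 nt. Much shorter products are usually degraded.
4. Check the three genomic bases past each 3′ end. An excess of your adapter's start (usually TGG) after short reads suggests truncation by PCR mispriming. If present, drop matching reads at all lengths, and matching background fragments.
5. For each length, plot dipyrimidine frequency by position. The peak, typically 5 to 8 nt from the 3′ end, gives both cut distances.
6. Make strand-aware logos around both ends, including genomic flanks, against random fragments with similarly placed dipyrimidines.

Show those three plots with replicates separate. Call any end preferences provisional, since ligases have sequence biases too.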